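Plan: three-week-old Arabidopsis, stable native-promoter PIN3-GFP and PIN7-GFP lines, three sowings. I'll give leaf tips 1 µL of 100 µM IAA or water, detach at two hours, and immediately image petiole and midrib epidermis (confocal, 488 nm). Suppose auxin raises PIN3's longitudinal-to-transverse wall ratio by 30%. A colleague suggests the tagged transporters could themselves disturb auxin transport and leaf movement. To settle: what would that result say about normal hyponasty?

I picture a petiole cell that has grown for three weeks with tagged PIN3, probably alongside its own copy. Extra transporter could alter auxin flow, so the colleague's concern has a real mechanism. But the native promoter keeps expression in roughly the usual cells and range, and these established kinds of fusion generally retain transport function. Water-treated plants carry the same construct, so a constant effect cannot produce the difference. To mislead me, the tag would have to create an auxin response that native PIN3 lacks, which seems unlikely in normally growing plants. Comparing leaf angles with wild type after the same droplet would be an easy confirmation.

Next I follow the cell through the experiment. For two hours it remains on an intact plant, receiving auxin from the tip. Then it is cut off, laid flat and illuminated. Wound signals arrive quickly, and gravity and blue light can both redirect PIN3, but substantial redistribution generally takes tens of minutes or longer. Imaging immediately leaves little time for that, and controls get the same handling. If I cut each leaf just before imaging it, I should largely see its state on the plant.

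I also wonder about the dose, since 100 pmol is large relative to a leaf's free IAA. Only some enters and reaches the petiole, and tip application is a reasonable mimic of the auxin signal driving hyponasty, although the size of the response may differ from that under shade.

I would take the 30% increase as real evidence that tip-derived auxin shifts PIN3 distribution towards longitudinal epidermal walls within two hours, very probably in normal plants too. That fits increased lateral auxin transport during hyponasty. It does not show the direction of flow or that redistribution causes bending, which would need abaxial and adaxial comparisons and a test that disrupts the redistribution.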